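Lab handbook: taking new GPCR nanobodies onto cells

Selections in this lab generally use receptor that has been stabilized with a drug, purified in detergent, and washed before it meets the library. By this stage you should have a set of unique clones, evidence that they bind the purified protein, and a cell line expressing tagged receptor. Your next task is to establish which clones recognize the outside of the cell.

1. Stain every clone with vehicle and with the exact purification drug. Some extracellular binders need that drug despite its earlier washout, and analogs may fail.
2. Also test an agonist and at least two other, dissimilar antagonists, because a clone may depend on a compound it never encountered.
3. Maintain saturation, typically with 5 µM ligand, until cells are read, because losing the drug can release the nanobody.
4. Leave consistent negatives unassigned until tested on permeabilized cells, because a blank stain does not locate an epitope.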